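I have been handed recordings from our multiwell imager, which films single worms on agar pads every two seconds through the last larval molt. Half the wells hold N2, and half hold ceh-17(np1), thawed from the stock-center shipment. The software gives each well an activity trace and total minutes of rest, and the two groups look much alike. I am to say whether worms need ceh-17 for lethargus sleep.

A difference between two strains, or its absence, reflects their whole genomes, whichever instrument records it. This stock also carries fln-2(ot611), and that allele or another background variant hides a loss of quiescence that emerges after outcrossing. Filling more wells would only measure the masked phenotype more precisely.

So I need new animals. I will sequence the fln-2 site in the mutant, our N2 and the mating males, backcross to verified wild type, and keep a line homozygous for np1 without ot611. Each plate will then hold that line, the original stock and N2.

Meanwhile, the existing traces have more to offer than totals. After checking the stillness threshold on paralyzed worms and awake larvae, I will call still runs over six seconds sleep and the rest motion. I will regress each sleep duration on the preceding motion duration, genotype and their interaction, with worm as a random effect. Normal worms sleep longer after moving longer, and this response is impaired in np1 with or without outcrossing.

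For now, I can report only that this strain has similar total quiescence.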